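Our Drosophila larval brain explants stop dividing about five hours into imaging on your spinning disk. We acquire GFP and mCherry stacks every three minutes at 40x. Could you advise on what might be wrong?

My best bet is phototoxicity, since five hours at your settings adds up to 100 stacks in each of two colours. Exhausted medium and poor oxygen supply come next, followed by overheating.

To separate these, mount brains in two identical dishes, keeping one on the stage and one in a 25°C incubator. Image half the brains on the stage as usual and leave the rest, well away from the beam, unlit. At six hours, compare mitoses with a short movie or phospho-histone H3 staining. If only the imaged brains stop, it is the light. If everything on the stage stops, suspect heat or evaporation. If the incubator brains stop too, it is the medium, mounting or dissection.

For light damage, halve the 488 nm power first, keep exposures around 50 to 100 ms, and use 2x2 binning if resolution allows. Take 1.5 to 2 µm steps through only the depth you need, and check that the lasers are off between exposures. Five-minute intervals will still catch most neuroblast divisions, and you can acquire the less important channel less often. Cell cycles that lengthen steadily are a useful early warning.

For the culture, use fresh Schneider's with 10% FBS and about 10 µg/ml insulin, or add fat body from several feeding larvae. Avoid tiny sealed drops under glass. A gas-permeable membrane dish works well, as does an open dish with 1 to 2 ml of medium and the brains held in a fibrin clot or thin agarose. Discard torn brains and avoid squashing them.

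Measure the temperature in the dish after a few hours, aiming for 24 to 25°C, and make sure no heater has been left on from mammalian work. Humidify the chamber and leave the CO2 off.

If divisions still fade, cover the period with overlapping four-hour movies from staged larvae.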